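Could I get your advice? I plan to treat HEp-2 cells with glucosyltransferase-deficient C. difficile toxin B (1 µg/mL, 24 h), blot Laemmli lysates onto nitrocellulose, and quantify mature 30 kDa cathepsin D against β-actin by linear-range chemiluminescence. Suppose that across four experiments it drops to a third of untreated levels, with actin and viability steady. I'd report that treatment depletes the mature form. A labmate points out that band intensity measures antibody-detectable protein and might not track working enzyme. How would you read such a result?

I'd start with what you want to claim, which is that treated cells contain less mature cathepsin D. That is a statement about the amount of a protein species, and a blot measures it well. The roughly 30 kDa heavy chain resolves clearly from the precursor and intermediate forms at about 46–53 kDa, so you can quantify it separately.

Your labmate is right that abundance and activity can diverge, since activity also depends on things like lysosomal pH. Would that change your conclusion, though? The remaining enzyme could be fully active or entirely inactive and there would still be less of it. For the band to mislead you about amount, treatment would have to hide the epitope or make about two thirds of the protein unextractable. Laemmli buffer solubilises lysosomal contents and unfolds the protein, so neither is likely. The distinction would matter if you claimed that cathepsin D activity had fallen to a third, but you aren't claiming that.

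The measurement itself looks sound. Detection is in the linear range, steady actin and viability argue against unequal loading or cell death, and a threefold drop across four experiments is well beyond ordinary blot scatter.

I'd read it just as you do, and report that glucosyltransferase-deficient toxin B, at 1 µg/mL for 24 hours, depletes mature cathepsin D in HEp-2 cells to about a third of untreated levels.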